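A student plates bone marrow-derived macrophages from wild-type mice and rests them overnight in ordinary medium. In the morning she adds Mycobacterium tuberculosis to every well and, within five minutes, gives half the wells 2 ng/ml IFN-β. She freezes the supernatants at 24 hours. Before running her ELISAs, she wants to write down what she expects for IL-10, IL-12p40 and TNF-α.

**1. When does "more IL-10 means less IL-12" fail for IFN-β treatment?**

It can fail when IFN-β precedes infection by 8–12 hours. IL-12p40 and TNF-α can then rise along with IL-10.

**2. Does that concern apply to her plates?**

It does not. Her cells rested in ordinary medium and met the bacteria and IFN-β only minutes apart.

**3. What should she predict and calculate?**

She should predict more IL-10 and less IL-12p40 and TNF-α, as usual. Dividing each treated concentration by its infection-only counterpart gives the size of the change.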